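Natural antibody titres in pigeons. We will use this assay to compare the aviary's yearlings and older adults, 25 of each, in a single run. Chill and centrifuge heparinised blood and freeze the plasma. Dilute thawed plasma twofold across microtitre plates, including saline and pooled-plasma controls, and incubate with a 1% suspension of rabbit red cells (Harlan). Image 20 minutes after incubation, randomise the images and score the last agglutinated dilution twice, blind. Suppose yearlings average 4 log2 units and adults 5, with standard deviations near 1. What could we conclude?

The measured activity comes mainly from circulating IgM that cross-links rabbit red cells. Chilling whole blood could leave some cold-reactive antibody on the pigeon's own cells, to be discarded with the pellet. However, antibodies against foreign rabbit antigens should largely remain in the plasma, and they tolerate a single freeze and thaw well. To create the observed gap, handling would have to remove about half the activity selectively from yearlings, which is implausible.

In the plate, antibody binds the rabbit cells, so differences in antigens or cell condition between suppliers could shift titres. Here both groups meet the same suspension in one run. Its sensitivity affects both, and matters chiefly for comparisons with other runs or laboratories.

Bound antibody can also activate complement, turning agglutinated cells into lysed ones. Lysis generally occupies the most concentrated wells and fades before agglutination does, so it is unlikely to move the last agglutinated dilution by a whole well in one age group. The scored endpoint should therefore reflect the agglutinating activity originally in the blood.

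The difference is 1 log2 unit, with a standard error of about 0.28 and a 95% confidence interval of roughly 0.4 to 1.6 (p about 0.001). Older adults in this aviary thus have about twice the geometric mean natural agglutinating titre of yearlings against rabbit cells, plausibly 1.3 to 3 times. This is a sound difference between age groups, although showing that titres rise within individual birds would require following them over time.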